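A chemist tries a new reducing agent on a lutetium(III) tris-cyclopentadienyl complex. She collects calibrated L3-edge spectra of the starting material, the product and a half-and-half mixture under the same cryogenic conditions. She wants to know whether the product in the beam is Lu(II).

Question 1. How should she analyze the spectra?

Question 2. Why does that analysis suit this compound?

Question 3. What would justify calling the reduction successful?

Answer 1. Take identically smoothed second derivatives of the normalized spectra, and find the starting material's extra minimum 2–3 eV below its absorption maximum.

Answer 2. The added electron enters a diffuse 5d orbital, lowering the peak only about 2 eV, against 7–8 eV for 4f reductions. Position alone is weak evidence, but the shoulder behind that minimum disappears on reduction.

Answer 3. The minimum must be clear in the starting material, weaker in the mixture and absent from the product at comparable noise. That indicates predominantly Lu(II), without establishing a percentage.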